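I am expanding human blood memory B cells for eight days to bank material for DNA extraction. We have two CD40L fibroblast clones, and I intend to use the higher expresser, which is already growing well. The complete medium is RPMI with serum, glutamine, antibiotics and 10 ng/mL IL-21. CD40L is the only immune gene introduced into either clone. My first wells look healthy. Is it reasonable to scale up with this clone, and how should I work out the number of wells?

Yes, carry on with the higher expresser. Strong CD40L becomes a concern when IL-4 is present alongside IL-21, whether someone pipettes it in or the feeders are engineered to secrete it. IL-4 can then depress viability and yield, particularly on high-expressing cells. Your only added cytokine is IL-21, and your feeders carry no IL-4 construct. You therefore have no reason to expect better survival from the weaker clone.

Scale up in the ordinary way.

1. Plate the feeders at the density that gave you healthy wells, using the same preparation and a similar passage number. Keep the plate format too, so that your early experience remains a useful guide.
2. Count the live memory B cells and record the number seeded. Set up several replicate wells for each of a few donors.
3. Keep IL-21 at 10 ng/mL and replace it whenever you change the medium. Over eight days, raising the dose or adding BAFF is unlikely to repay the expense.
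4. Harvest on day 8 and count with beads, a viability dye and a B-cell marker such as CD19. Gate out the fibroblasts so that they do not inflate the total.
5. Divide live B cells recovered by live B cells seeded to obtain fold expansion. Good cultures can approach a hundredfold, but use your own figure for planning because clones and donors differ.
6. Divide the number of cells you need by the live yield per well, taking the value from your poorer-growing donors. Round up and add spare wells to cover washing losses.
7. Check that estimate on a fresh donor, then seed the full batch. Separate the B cells from the feeders before freezing pellets, so that fibroblast DNA does not contaminate the bank.

If those counts meet your target, you can proceed without a comparison of the two clones.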